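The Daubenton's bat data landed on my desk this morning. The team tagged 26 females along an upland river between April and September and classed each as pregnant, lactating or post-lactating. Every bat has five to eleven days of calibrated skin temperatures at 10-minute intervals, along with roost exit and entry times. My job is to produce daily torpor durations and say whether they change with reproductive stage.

Everything will hang on what I call normal for each female. Beside a cold river she may stay torpid for days, which puts her modal temperature inside torpor. Switching to her pre-emergence reading would not necessarily help, because some bats fly off while their skin still reads low. Both choices undercount torpor, probably most in the early-spring and post-lactating animals, so the error would follow the very grouping I am testing. Unless I find dependable warm plateaus before exits, I want a reference that draws on warmth at any hour.

This is my order of work.

1. I combine all valid readings for one female across her tracking period, since any single day might be entirely cold.
2. I compute cutoff = 80th percentile − 3°C.
3. I plot both values over every trace and compare cutoffs by stage. This deserves the most time. The percentile only lands among warm readings if they make up more than roughly 20% of the record. Cutoffs in the twenties, or long cold stretches passing as normal, count as failures.
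4. I mark torpor wherever at least two successive readings lie under the cutoff.
5. I count days from last return to next emergence, using midnight to midnight when she stays home, and drop any lacking more than an hour of data.
6. I add up bout minutes and extract the minimum for each day.

For failures, I will keep the bat and report "at least" that many minutes. Then I will see whether the stage differences survive using the 90th percentile, changing the margin, and omitting those bats, and whether the minima agree. These are sensible but unproven checks, and a wholly cold trace is beyond any percentile.

My write-up must call the rule a practical convention whose advantage is unmeasured. Skin may differ from core by up to 6°C, and validation would take concurrent core temperature or metabolic rate.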